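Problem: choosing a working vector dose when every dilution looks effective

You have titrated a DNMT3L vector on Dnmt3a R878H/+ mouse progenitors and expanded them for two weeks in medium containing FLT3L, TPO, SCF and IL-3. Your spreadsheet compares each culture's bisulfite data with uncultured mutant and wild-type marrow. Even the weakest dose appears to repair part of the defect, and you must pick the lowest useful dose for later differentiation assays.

Likely cause: Some of the gain would have occurred at zero dose. These heterozygotes have residual DNMT3A activity and recover some methylation during expansion, probably because the enzyme stays plentiful in cytokines. Your spreadsheet credits that recovery to the vector, so an inactive dose can pass.

Remedy:

1. Obtain an empty-vector control grown alongside the titration for the same time. If you have none, repeat the key doses with one before choosing. Expect it to rise in R878H/+ or Dnmt3b-null cells, but hardly at all in Dnmt3a-null cells.

2. Fix the region list using only the uncultured samples, and apply it to every dose. Call the mutant mean M and the wild-type mean W.

3. From the control mean C, calculate the share corrected by culture, f = (C − M)/(W − M). To plan a repeat before a full-length pilot is available, guess f at 0.25 to 0.5 and use the higher value in C = M + f(W − M).

4. Rescore each dose as (treated − C)/(W − C), using measured C. If f were 0.4, an apparent 40% correction would become zero. Choose the lowest dose that meets your requirement on this scale.

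5. Replicate enough to resolve treated minus C, which is unlikely to exceed W − C. With unchanged variance and a wild-type endpoint, multiply replicates planned from the fresh gap by about 1/(1 − f)². Partly effective doses need more.

Confirmation: Run wild-type DNMT3A as a positive control. Also put the chosen dose into Dnmt3a-null cells, which DNMT3L should not rescue. Should their controls climb, look for reads over the deleted exons, since undeleted cells can imitate recovery.

Scope: This behaviour is documented only sparsely, in one culture system. Measure it again for different media, culture lengths, grafts or leukaemias.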